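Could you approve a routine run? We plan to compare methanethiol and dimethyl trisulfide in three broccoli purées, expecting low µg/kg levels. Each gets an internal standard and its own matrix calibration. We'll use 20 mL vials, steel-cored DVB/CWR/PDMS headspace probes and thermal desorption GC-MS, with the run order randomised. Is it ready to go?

Most people would ask about matrix effects, but calibrating in each purée covers those. My concern is a reactive analyte meeting a surface that you assume only collects it. Preparation can alter fragile molecules, and the products then get credited to the sample. In strand-specific chromosome staining of fly testes, a strongly acidic fixative can produce signal in unlabelled tissue, probably by breaking the DNA it should preserve.

Your methanethiol might likewise be oxidised on steel, making a thiol-rich purée seem rich in trisulfide. In fruit, steel-cored probes can miss the thiol altogether, carbon coating or not, and may inflate polysulfides. The mechanism is unproven and reports vary between labs, so for broccoli this is a suspicion.

Test it before running. Spike methanethiol alone near 10 µg/kg and compare your probe with a thin-film SPME device plus one glass-jacketed PDMS bar, sharing a static headspace at 40 °C and desorbed together. Start at 150 minutes, then try 60 to 180. Choose the sampler that shows the thiol without raising polysulfides above their unspiked levels.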